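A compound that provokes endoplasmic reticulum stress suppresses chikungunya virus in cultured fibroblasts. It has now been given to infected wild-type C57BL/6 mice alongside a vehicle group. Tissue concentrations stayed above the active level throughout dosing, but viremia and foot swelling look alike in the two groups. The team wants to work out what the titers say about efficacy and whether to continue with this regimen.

Start from how a titer arises. Let V be the titer under vehicle, and let f be the fraction of virus production that the drug prevents when every host pathway it needs is present. The treated titer is T = V(1 − af), where a runs from 0 to 1 and represents how fully the animal supplies those pathways. The log reduction is therefore

R = log10(V/T) = −log10(1 − af).

An R near zero means that either a or f is small. In mice lacking interferon receptors, a could be zero, even for a drug whose known mechanism seems unrelated to interferon. Separating the explanations would require testing the drug in primary cells from both deficient and wild-type mice.

These animals are wild type, however, so their interferon signaling is intact and R can be read directly. Subtract the treated group's mean log10 titer from the vehicle group's, and calculate a 95% confidence interval. If its upper limit falls below the smallest worthwhile reduction, stop this regimen. With exposure adequate, that is a credible negative.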